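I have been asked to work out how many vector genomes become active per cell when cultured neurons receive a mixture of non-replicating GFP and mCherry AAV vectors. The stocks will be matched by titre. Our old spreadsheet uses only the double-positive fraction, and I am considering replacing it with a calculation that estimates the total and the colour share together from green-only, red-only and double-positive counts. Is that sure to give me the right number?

No, it is not sure to. It deals with unequal shares, but its accuracy against a known founder number has not been established.

It is still worth doing. With independent founders, any imbalance reduces double-positive cells, so the old 50:50 calculation reads low. Strong imbalance is known with linked plant DNA virus replicons delivered by Agrobacterium, where the shortfall can reach about half. In my neurons it is only a risk, and comparing the two single-colour counts will show whether it applies.

With G green-only, R red-only and B double-positive cells, I get λ = ln(1 + B/R) + ln(1 + B/G). The first term divided by λ is the green share. This requires independent Poisson founders and no spread. If some neurons take up vector much more readily than others, fitting the share will not repair that.

I will set thresholds on single-colour wells and check whether the fraction of dark neurons is near exp(−λ), as a uniformly exposed culture should give. I will switch calculations, report λ as a model estimate, and investigate any large mismatch before relying on it.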